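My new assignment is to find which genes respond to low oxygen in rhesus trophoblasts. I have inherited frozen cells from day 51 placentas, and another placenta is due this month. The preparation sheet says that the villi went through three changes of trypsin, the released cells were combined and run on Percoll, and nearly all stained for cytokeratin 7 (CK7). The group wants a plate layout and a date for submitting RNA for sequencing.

These vials contain only the first three digests, and their identity rests on CK7 alone. In early rhesus villi, half or more of the cells cultured from those rounds may also express vimentin. Nobody has established what those double-positive cells are, so I could end up attributing their oxygen response to trophoblasts. Later digests can give far more cells, around nine in ten or better with the desired staining. I will co-stain a thawed vial before trusting it and prepare the new placenta as follows.

1. I will mince and wash the villi and do all digestion at 37 °C.
2. I will give them 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both unagitated, then 30 minutes in 0.2% with agitation. These harvests stay out of the sequencing stock.
3. I will repeat that last incubation five times, each time settling the tissue, taking the supernatant and adding serum to 10%. These are the harvests I most need.
4. I will pellet and pool rounds 4–8, filter through gauze and nylon mesh, and spin for 20 minutes on a 30%/65% Percoll step gradient.
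5. I will wash the interface cells, plate them on collagen and freeze the surplus in 10% DMSO. The early pool gets processed separately as a check.
6. At 24 hours, I will co-stain both pools for CK7, vimentin and nuclei and count 100–200 cells per field. I need 100 × (CK7-positive cells − double-positive cells) / total nuclei to reach 90%.

Long digestion sounds like an invitation to stroma, but vimentin-only cells can stay scarce after Percoll and attachment. Support comes from one laboratory and the best cutoff is unknown, so with our trypsin lot I will first assess all eight rounds individually for purity, yield, attachment and thaw recovery. The oxygen layout and sequencing date can follow once a stock passes.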